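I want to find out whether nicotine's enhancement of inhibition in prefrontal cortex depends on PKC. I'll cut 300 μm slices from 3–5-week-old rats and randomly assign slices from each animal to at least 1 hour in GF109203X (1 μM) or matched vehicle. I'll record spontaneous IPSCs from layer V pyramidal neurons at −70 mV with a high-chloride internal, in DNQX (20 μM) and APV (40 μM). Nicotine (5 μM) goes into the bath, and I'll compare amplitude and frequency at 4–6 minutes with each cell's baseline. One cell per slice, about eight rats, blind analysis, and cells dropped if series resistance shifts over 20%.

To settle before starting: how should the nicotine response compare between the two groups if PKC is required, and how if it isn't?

If PKC is required, nicotine should enhance spontaneous IPSCs in vehicle slices but have little or no effect after GF109203X. If PKC is not required, the enhancement should be about the same in both groups. A smaller but persisting response would suggest a partial contribution.

With AMPA and NMDA receptors blocked, the inward events at −70 mV are essentially GABA-A currents. Nicotine excites interneurons, so the vehicle group should show more frequent events, and often larger ones as spike-driven release increases. An hour in 1 μM GF109203X is a reasonable treatment for inhibiting conventional and novel PKC isoforms, and the drug or vehicle should stay in the perfusate during recording. It reaches interneurons as well as the recorded cell, so a block would not locate the kinase.

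The inhibitor could also alter resting GABA release. This would spoil the comparison only if events became too scarce to measure or too frequent to rise further, and neither is likely with the activity usual in layer V cells. Comparing each cell with its own baseline accommodates modest shifts, and the raw baselines will show their size.

Calculate the fold change at 4–6 minutes separately for frequency and amplitude, since they may differ in their dependence on PKC. Then compare those changes directly between treatments, with rat as a random effect. The evidence for PKC involvement is a smaller fold change in GF109203X than in vehicle.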